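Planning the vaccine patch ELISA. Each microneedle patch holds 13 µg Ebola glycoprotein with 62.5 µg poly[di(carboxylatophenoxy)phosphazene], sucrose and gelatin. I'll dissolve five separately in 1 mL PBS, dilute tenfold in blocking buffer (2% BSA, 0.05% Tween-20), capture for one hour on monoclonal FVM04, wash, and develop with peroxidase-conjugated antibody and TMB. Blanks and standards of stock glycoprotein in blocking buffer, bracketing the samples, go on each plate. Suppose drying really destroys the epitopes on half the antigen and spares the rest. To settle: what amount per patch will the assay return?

The assay should return about 6.5 µg per patch, half the load, within ordinary ELISA and patch-to-patch scatter.

Dissolving a patch in 1 mL gives 13 µg/mL total glycoprotein, and the tenfold dilution gives 1.3 µg/mL. Molecules that have lost their epitopes are not captured and wash away. The intact half, at 0.65 µg/mL, behaves like the stock standard, and correcting for dilution and volume gives 6.5 µg.

The one difference worth weighing is that the samples contain polyphosphazene and the standards do not. It is a polyanion that associates with proteins, so could it cover the FVM04 epitope and make intact antigen look damaged? It would have to stay bound, at that particular site, through dilution and an hour of capture. In the well, the polymer is at only 6.25 µg/mL, while BSA is at about 20 mg/mL, roughly a 3,000-fold excess by mass. The association is noncovalent, physiological salt weakens it, and albumin offers the polymer a vast alternative surface. A high-affinity antibody should compete well against what remains. Any polymer left free is washed out before the conjugate and TMB go in. Appreciable masking is therefore unlikely.

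Sucrose and gelatin are no concern either. Patch quantities of sucrose are harmless at this dilution, and gelatin is itself a common blocking agent, added here to a buffer already rich in protein. Samples and standards are thus in nearly the same matrix, and the bracketing standards on each plate allow direct interpolation.

I will subtract the blanks, read each sample off its own plate's curve, multiply the concentration by ten and by 1 mL, and report the mean and spread of the five patches. A result near 6.5 µg means that about 50% of the loaded glycoprotein remains antigenically intact as measured by this antibody pair.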